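Can two equally viable batches of the same cells give different answers in the same test? With B16F10 mouse melanoma they can. Cells that have been crowded in the dish produce fewer or smaller tumours, probably because they have settled into a slower, more mature state. Standardising the injection cannot standardise their past.

That is worth remembering when a whole project hangs on one quick assay.

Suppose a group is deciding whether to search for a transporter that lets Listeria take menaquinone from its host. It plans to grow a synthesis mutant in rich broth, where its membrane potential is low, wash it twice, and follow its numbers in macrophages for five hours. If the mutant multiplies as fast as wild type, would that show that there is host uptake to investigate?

These bacteria also go straight from culture to host, and their early performance may owe more to the first than the second. The broth flask is their crowded dish. But whereas crowding handicaps melanoma cells, broth probably equips the mutant with a reusable cofactor that stays in its membranes. The group could spend a year seeking a transporter to explain supplies that came from its own medium.

Surprisingly, the low membrane potential offers no protection. Such mutants can appear deficient in broth and yet multiply normally in macrophages for hours, perhaps because demand differs there. The group should repeat the assay with both strains grown overnight in defined medium containing limiting menaquinone, roughly 25 ng/ml, alongside generously supplied cultures. Each should be tested with and without menaquinone restored. A defect that appears after depletion and disappears with supplementation would point to carryover. Only if the depleted mutant keeps pace for many generations should the group begin looking into host supply.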